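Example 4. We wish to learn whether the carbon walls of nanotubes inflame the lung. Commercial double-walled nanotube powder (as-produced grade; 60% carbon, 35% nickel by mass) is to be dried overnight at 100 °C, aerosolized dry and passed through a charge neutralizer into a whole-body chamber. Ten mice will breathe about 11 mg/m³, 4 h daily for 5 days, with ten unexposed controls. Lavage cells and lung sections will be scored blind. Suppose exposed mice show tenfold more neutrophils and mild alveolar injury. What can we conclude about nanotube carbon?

The obvious reading is that nanotube carbon inflames the lung, since a tenfold rise in neutrophils with injury, scored blind, is a convincing response.

However, the mice also breathed nearly 4 mg/m³ of nickel, and fine nickel and nickel oxide particles are themselves potent causes of lung inflammation. At roughly 30 mL of air per minute for 20 hours, each mouse would inhale about 140 µg of nickel. If roughly a tenth deposits in the deep lung, that leaves 10–15 µg, plausibly enough to produce these findings. Carbon shells may enclose some of the metal, but we cannot assume that all of it is sealed away. Neither drying nor charge neutralization removes it, and the unexposed controls receive neither component.

Separating the causes requires purified nanotubes at the same carbon dose, with residual nickel measured, and a matched nickel-particle group, both with comparable aerosol sizes.

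As designed, the experiment shows that this as-produced powder inflames the lung. It cannot tell us whether the carbon walls are responsible.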